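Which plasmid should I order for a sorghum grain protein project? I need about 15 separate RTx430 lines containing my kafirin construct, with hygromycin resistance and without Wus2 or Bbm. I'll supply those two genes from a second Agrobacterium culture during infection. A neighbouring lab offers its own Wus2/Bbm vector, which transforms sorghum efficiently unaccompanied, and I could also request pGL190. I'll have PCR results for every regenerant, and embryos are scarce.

Request pGL190. Its PLTP promoter drives both morphogenes, and it gives morphogene-free trait plants when used as a helper.

Your neighbours' results answer a different question. A vector can transform sorghum well unaccompanied and still produce nothing useful beside a separate trait culture. That has been seen with Axig1:Wus2 in RTx430, on slim evidence and with no settled cause. Their vector may be fine, but to find out you must share one batch of embryos between it and pGL190, using the same kafirin culture, with controls receiving each culture separately.

For either route, put the plasmids in thymidine-auxotrophic LBA4404 carrying an accessory virulence plasmid. Adjust the suspensions to an OD550 of 0.7, with acetosyringone at 200 µM and Silwet at 0.005%. Combine kafirin and helper cultures 9:1. Give immature embryos of 1.5–2 mm a five-minute infection, a week of dark co-cultivation at 24°C and a week of rest. Use hygromycin at 20 mg/L during maturation and leave it out for rooting.

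Next, test for the kafirin construct, the marker and Bbm by PCR. Throw out escapes and anything with Bbm, which will cost you about a third to a half of the trait-positive plants. Shoots from one embryo may be the same event, so compare their adaptor-ligation PCR patterns, ignoring bands also present in wild type. Skipping this can more than double your apparent line count.

With a reporter, pGL190 gives around 10–12 independent, morphogene-free events per 100 RTx430 embryos. That isn't established for your trait, so let your first batches set the budget.

In a comparison, their vector earns its place by matching pGL190 on that count. If neither gives events, investigate delivery, selection, embryo quality and the kafirin construct first. With embryos scarce, I would simply begin with pGL190 and expand once the first batch yields clean lines.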